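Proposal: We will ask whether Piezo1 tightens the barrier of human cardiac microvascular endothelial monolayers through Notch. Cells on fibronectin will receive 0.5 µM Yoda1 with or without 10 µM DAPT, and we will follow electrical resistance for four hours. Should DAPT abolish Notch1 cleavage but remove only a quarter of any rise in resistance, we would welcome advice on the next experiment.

Review: Underdosing would be the usual concern, but abolished cleavage would answer it. My concern is that one drug is being used to measure one pathway's share. If a drug also touches a second process feeding the readout, both effects are credited to its known target. Mirin, used to stop the degradation of reversed DNA replication forks, also affects a competing restart route, and so may exaggerate how many forks were degraded.

Here the second process is the stimulus itself. On limited evidence, 10 µM DAPT lowers Yoda1-evoked calcium entry in these cells by about 30%. The applicants could therefore lose a quarter of their response with no involvement of Notch.

They should next record calcium with fura-2 in parallel wells, keeping doses and inhibitor timing identical. They should also repeat both measurements with 5 µM GI254023X, an ADAM10 inhibitor that suppresses Notch1 cleavage without detectably altering calcium entry. I would accept dependence on the cleavage pathway if this also blunts the rise in resistance, and would suspect reduced calcium entry if only DAPT does.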